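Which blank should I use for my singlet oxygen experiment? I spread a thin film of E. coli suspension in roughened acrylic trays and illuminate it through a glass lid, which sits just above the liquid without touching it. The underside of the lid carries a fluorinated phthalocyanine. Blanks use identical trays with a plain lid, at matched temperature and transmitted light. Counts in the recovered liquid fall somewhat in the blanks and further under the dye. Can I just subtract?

Yes. An uncoated blank misleads when the coating replaces a surface that bacteria touch, because a fluorinated layer can nearly eliminate the adhesion loss that the blank measures. Your coating never contacts the suspension. Cells meet the same rough acrylic in both groups, so that background belongs to both.

Calculate L = log10(initial count / recovered count) for each tray, then subtract the mean for plain lids from the mean for dyed lids. Report that difference, with its uncertainty across replicates, as the photosensitized reduction.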